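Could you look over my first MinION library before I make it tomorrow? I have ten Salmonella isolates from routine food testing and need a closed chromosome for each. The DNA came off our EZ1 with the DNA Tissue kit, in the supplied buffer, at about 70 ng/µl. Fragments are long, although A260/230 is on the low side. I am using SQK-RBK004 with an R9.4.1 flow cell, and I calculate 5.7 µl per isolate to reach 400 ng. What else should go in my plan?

Change that volume to 2 µl of extract plus 5.5 µl of nuclease-free water. Whatever your DNA is dissolved in also reaches the transposase, and EZ1 buffer is reported to impair library preparation once you pass 2 µl. Sodium azide is the suspected ingredient. Your 5.7 µl would carry in nearly three times the limit, so meeting the mass target could cost you reads.

You will be using 140 ng per isolate. Roughly 125 ng can be enough for chromosome closure, so go straight to barcoding. The buffer itself depresses A260/230, and that reading alone is no reason to purify. Save beads for any extract that delivers far below 125 ng in 2 µl. For those, use 1× AMPure, elute in about 20 µl of water and quantify again.

Sequence to at least 50× per isolate, and try another assembler if Flye leaves a chromosome open. Neither the strength nor the cause of the inhibition is confirmed, so consider spending your two spare barcodes on one extract at 5.7 µl and the same extract after bead cleanup.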